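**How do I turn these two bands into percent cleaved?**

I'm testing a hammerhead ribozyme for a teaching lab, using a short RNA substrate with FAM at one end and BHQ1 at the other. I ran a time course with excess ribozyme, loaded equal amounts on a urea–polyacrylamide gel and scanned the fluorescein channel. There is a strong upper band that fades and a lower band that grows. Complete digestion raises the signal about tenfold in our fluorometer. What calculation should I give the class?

**Best answer**

The usual move is to multiply the upper band by ten to make up for quenching, but that assumes the quenching survives the gel. BHQ1 can lose most of its effect during denaturing PAGE, and intact substrate can end up more than half as bright per mole as product. Multiplying by ten would then count the uncut RNA several times over and badly underestimate cleavage. A FRET distance calculation has the same flaw.

Chemical modification of BHQ1 is the likely cause, though that is unproven and the evidence on the size of the effect is narrow. Measure the correction under your own conditions:

1. Run no-ribozyme and inactive-ribozyme controls to locate intact RNA, and scan before staining. Assign bands by mobility. A strong upper band does not by itself mean a bad probe, and your fluorometer already shows that yours quenches in solution.
2. Subtract background to obtain the product intensity P and substrate intensity S.
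3. Find f, the product's brightness per mole relative to substrate. If your single-turnover reaction is first order, fit P(t) = Pmax × (1 − exp(−kt)) and S(t) = C + (S0 − C) × exp(−kt) with one shared k. S0 is the starting substrate signal, and C and Pmax are the substrate and product plateaus. Then f = Pmax/(S0 − C). Alternatively, run equimolar fully cleaved and intact standards and divide the first signal by the second.
4. Calculate percent cleaved as 100 × P/(P + f × S). Keep f even if it is modest, because ignoring the remaining quenching overstates cleavage.
5. Check that P + f × S is steady across lanes. An upward trend means f is too small. A downward trend means it is too large or you are losing material.

Finally, have the class compare gel and fluorometer rates in the same buffer. They should be similar.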